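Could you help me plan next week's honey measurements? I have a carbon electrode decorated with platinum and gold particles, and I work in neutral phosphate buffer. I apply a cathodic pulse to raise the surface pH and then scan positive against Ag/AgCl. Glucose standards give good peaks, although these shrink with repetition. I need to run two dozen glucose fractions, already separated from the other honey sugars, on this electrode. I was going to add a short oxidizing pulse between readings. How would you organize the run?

Go ahead with the oxidizing pulse. I would advise differently if platinum were supplying hydroxide for nickel to oxidize the glucose. Oxidized nickel appears to retain gluconate, so those electrodes are better cleaned at about −0.2 V for 60 s, and even 0 to +0.2 V makes their reuse worse. Your metals are platinum and gold, and brief anodic cleaning is established for both.

1. Cycle the electrode in fresh buffer until the background settles. Note where surface oxide forms and where it is reduced. Keep chloride low, since it interferes with glucose oxidation and promotes gold dissolution.
2. Choose a cleaning potential in the oxide-forming region and a restoring potential negative of the oxide-reduction peaks. Take these from your own voltammogram, because they shift with pH.
3. Measure without stirring, using the same cathodic pulse and starting the scan immediately each time. This keeps the local alkalinity reproducible.
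4. After each scan, apply the anodic pulse, starting with a fraction of a second, and then reduce the oxide. The first step removes residues, and the second restores active metal. Replace the solution.
5. Repeat your highest standard several times with this sequence. If the current still falls, adjust the pulse in small steps. Use the mildest treatment that gives a steady response, since excessive oxidation can strip or reshape the particles.
6. Calibrate using the final sequence, with standards in the same buffer as the fractions. Dilute the fractions into the linear range. Subtract the intercept from each current, divide by the slope, and multiply by the dilution factor.
7. Insert a blank and a check standard every few samples, and spike some fractions to confirm recovery.

If a check fails, restore the surface, recalibrate, and repeat the fractions measured since the last good check.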